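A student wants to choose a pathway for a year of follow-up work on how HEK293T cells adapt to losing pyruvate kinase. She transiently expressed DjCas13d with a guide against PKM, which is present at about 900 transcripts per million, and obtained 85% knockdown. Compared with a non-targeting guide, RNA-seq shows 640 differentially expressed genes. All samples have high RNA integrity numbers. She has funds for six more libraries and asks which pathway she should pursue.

The usual approach is to run enrichment on all 640 genes and pursue the top pathway. Its flaw is that the list may largely reflect the enzyme's activity against other RNAs.

Question 1. Why might the list mislead her despite good RNA and a control?

Answer. Target binding activates Cas13d to cleave bystanders, and an abundant transcript such as PKM activates a lot of enzyme. DjCas13d can then drive hundreds of genes up and down without visible rRNA damage. The non-targeting control contains inactive enzyme, so it cannot cancel this effect. More replicates would only strengthen the misleading enrichment.

Question 2. How should she obtain a better list?

Answer. She should first confirm the abundance rank of PKM, treating the top 5% as risky, with no established safe cutoff. She should then switch to hfCas13d, which usually gives similar knockdown with far fewer changes, even if she loses a few points. If depletion is inadequate, she should try other guides. Weakening DjCas13d is not a dependable fix.

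The evidence covers few targets and labs disagree, so she should check her own system. With an untargeted fluorescent reporter co-expressed, she divides the targeting-guide signal by the non-targeting-guide signal at 24 to 48 hours, separately for each enzyme. A ratio reproducibly below one is a warning, as are extra bands below 28S rRNA, but a normal ratio does not prove specificity. Her six libraries then go to hfCas13d, three targeting and three non-targeting.

Question 3. When can she commit to a pathway?

Answer. She first checks whether reporter or Cas13d transcripts fell in the targeted samples, which would suggest bystander cleavage. She runs enrichment on the hfCas13d results and, provided knockdown was similar, distrusts genes and pathways seen only with DjCas13d. She commits once the key genes also respond to a method without Cas13, such as siRNA, because even hfCas13d can cause collateral damage with extremely abundant targets.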